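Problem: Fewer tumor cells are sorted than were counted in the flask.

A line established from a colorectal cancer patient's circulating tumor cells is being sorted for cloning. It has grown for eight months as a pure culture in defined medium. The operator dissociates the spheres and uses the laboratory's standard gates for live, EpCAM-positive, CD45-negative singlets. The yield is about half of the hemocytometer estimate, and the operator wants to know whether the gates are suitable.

Keep the standard gates. CD45 exclusion costs tumor cells when they have recently been among leukocytes, as in fresh patient blood or coculture, where vesicles can deliver CD45 to them. That signal declines within days in culture. This line has spent eight months without leukocytes, so it has no source of transferred CD45, and a leukocyte lineage cocktail would add nothing.

Look for ordinary sorting losses by reading the event count at each gate in turn.

1. If the drop occurs at the singlet gate, inspect the suspension for remaining clumps. Dissociate more thoroughly, filter, and recount immediately before sorting.
2. If it occurs at the viability gate, shorten the enzyme treatment and pipette more gently.
3. If EpCAM staining is weak, check the antibody titration and try a milder dissociation reagent.
4. If the gated count is adequate but few cells arrive, check the drop delay, stream alignment and abort rate.

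Once the faulty step is corrected, sort live, EpCAM-positive, CD45-negative singlets into growth medium as usual.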